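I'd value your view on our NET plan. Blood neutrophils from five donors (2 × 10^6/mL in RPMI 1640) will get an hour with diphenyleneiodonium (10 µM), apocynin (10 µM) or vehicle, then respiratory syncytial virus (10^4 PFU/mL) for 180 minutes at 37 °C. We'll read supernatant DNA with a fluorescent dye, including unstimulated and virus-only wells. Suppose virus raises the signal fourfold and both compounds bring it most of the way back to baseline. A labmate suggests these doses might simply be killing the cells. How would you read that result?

I first ask what dead neutrophils would do to this readout. The dye reports DNA in the supernatant, so cells that lysed would tend to raise the signal, whereas you see it fall. To explain that, toxicity would have to disable most cells while keeping their DNA enclosed, for example through rapid apoptosis.

That is possible in principle, but I find it unlikely within four hours. Diphenyleneiodonium at 10 µM is a usual short-term neutrophil dose, and although it also inhibits mitochondrial flavoproteins, these cells rely mainly on glycolysis. Apocynin at 10 µM is a low dose. Two chemically different compounds would both have to cause extensive, non-leaky death, and a modest loss of viability could not remove most of a fourfold rise.

My other reservation is specificity. Diphenyleneiodonium inhibits several flavoenzymes, and apocynin can act as an antioxidant, so their agreement supports a requirement for reactive oxygen species more firmly than it identifies the enzyme. That limits the wording without undermining the inhibition.

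I would read the result as real suppression of virus-induced DNA release, consistent with NET formation that depends on reactive oxygen species, probably from NADPH oxidase. Killing is an unlikely explanation. Inhibitor-only wells with annexin V and a membrane-impermeant dye at four hours would answer your labmate directly, and imaging DNA with elastase or myeloperoxidase would confirm that the released material is NETs.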